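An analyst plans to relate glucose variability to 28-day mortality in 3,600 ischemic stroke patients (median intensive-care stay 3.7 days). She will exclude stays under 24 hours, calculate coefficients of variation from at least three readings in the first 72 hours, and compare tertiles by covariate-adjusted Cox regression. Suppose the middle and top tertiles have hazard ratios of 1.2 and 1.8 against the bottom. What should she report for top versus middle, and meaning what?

She should report a hazard ratio of 1.5, which is 1.8 divided by 1.2. At any given time during the 28 days, surviving patients in the top tertile of early glucose variability have an estimated death rate 50% higher than those in the middle tertile with the same covariates, assuming proportional hazards.

The division works because both ratios share a reference group, which cancels. The two estimates are correlated, so she should refit with the middle tertile as the reference to obtain the confidence interval and p-value.

Might 72 hours of readings misrepresent the whole stay? With a median stay of about 89 hours, that window covers most of a typical admission. Extending it would also make the measurement depend more on length of stay and on terminal deterioration, so the early window suits the question.

The result is an adjusted association among patients who stayed at least 24 hours and had three or more readings. It does not mean that the probability of dying by day 28 is exactly 50% higher, or that steadying glucose would prevent deaths.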